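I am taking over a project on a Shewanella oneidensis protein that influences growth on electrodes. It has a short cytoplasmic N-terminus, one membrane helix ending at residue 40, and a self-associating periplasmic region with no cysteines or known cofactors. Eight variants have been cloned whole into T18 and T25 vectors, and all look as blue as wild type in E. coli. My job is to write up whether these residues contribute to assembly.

I cannot call these residues dispensable yet. With the anchor present, even a poor interface can give full color. Confinement to the membrane might saturate the readout, or host proteins might link the fusions, though neither is proven.

What I need is the periplasmic region alone, expressed in the cytoplasm. I will clone from about residue 39 to the end, omit any signal peptide, and put the tags where the anchor used to be. Each substitution goes into both plasmids. Nothing suggests that folding requires the periplasm.

First, wild type has to stand well above empty vectors after a night at 30°C on 40 µg/mL X-gal and 100 µM IPTG. Then I can compare the variants and blot any white ones for degradation. The old blue plates will not overrule a new defect.

This strategy has little testing behind it, so I will check both affected and unaffected variants by cysteine crosslinking of the whole protein in cells. That is also my fallback if the wild-type fragment stays white. The write-up can wait.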